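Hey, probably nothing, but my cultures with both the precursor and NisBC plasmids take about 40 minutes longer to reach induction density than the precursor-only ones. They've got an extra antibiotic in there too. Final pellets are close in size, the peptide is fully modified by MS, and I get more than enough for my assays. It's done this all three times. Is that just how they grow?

Yes, that's normal. Maintaining a second plasmid and coping with another antibiotic both slow growth a little, and leaky NisBC expression can add to it. A consistent 40 minute delay with similar pellets, fully modified peptide and plenty of material needs no fixing.

Keep inducing by optical density rather than by the clock. If you'd like both sets ready together, start the two-plasmid cultures 40 minutes earlier or give them about twice the inoculum.

I'd only look again if the lag grows noticeably or partly dehydrated peptide starts appearing. In that case, a fresh transformation is the first thing to try.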